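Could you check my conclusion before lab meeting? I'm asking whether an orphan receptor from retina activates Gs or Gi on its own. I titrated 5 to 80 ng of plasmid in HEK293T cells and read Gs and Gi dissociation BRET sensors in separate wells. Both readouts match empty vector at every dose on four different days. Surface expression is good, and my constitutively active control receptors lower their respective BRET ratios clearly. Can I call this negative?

Yes, you can. A flat result is ambiguous when it comes from a shared downstream readout, such as a CRE reporter, where Gs stimulation and Gi inhibition can cancel. Your sensors measure each G protein separately, upstream of cyclase, so that cancellation cannot explain your data. You need no forskolin series or pathway blockade.

Calculate acceptor/donor ratios, subtract each day's matched vector value, and plot the differences against dose with confidence intervals, alongside your controls. Report no detectable constitutive activation of the tested G proteins at these expression levels.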